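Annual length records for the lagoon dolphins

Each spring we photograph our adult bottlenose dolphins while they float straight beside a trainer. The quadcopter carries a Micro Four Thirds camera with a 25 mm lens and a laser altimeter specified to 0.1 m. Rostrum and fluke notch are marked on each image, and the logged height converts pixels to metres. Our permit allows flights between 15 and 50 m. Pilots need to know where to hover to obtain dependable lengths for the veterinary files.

Hover at about 45 m.

1. Resist descending for detail. Lengths from 16 m scatter roughly two to three times as much, with similar mean accuracy, because height error is a larger fraction of a low height and outweighs pixel and posture errors.
2. Correct for tilt and smooth spurious laser readings. Budget for 0.3–0.4 m of height error, since the rating omits these field effects.
3. Measure a float of known length on separate hovers at several heights. These figures rest on few animals, so confirm where your own scatter is smallest.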